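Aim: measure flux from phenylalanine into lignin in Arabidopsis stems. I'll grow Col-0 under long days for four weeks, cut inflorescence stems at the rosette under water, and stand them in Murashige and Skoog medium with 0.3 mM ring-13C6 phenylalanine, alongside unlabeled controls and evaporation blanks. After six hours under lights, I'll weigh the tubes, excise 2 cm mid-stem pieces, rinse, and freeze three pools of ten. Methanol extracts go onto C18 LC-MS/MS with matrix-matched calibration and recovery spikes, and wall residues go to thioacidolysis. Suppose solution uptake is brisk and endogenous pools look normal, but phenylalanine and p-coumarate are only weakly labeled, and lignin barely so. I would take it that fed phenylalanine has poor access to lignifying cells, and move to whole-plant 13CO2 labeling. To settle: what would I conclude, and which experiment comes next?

Before blaming access, I want to compare label supply with demand. If a stem draws roughly 0.3 mL in six hours, 0.3 mM supplies about 90 nmol of phenylalanine. A stem with roughly 20 mg of dry matter and 10% lignin holds about 11 µmol of lignin units. Building that over a week takes around 400 nmol every six hours. These are loose estimates, but even brisk uptake could supply only a fraction of what the stem consumes.

That supply also enters at the bottom. Lignifying tissue near the cut gets the first chance to remove phenylalanine, so water could reach the middle largely stripped of label. Weak mid-stem labeling could then reflect excellent uptake by cells lower down. Normal endogenous pools fit this too, since a small input would scarcely disturb them. Barely labeled lignin says even less: if six hours adds roughly 4% to existing lignin, and its precursors are 10% labeled, only about 0.4% of the total carries label.

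Blocked xylem seems unlikely given brisk, evaporation-corrected uptake. Extraction losses and ion suppression should affect labeled and unlabeled molecules almost equally, and the calibration and spikes cover them anyway. Poor cellular access and dilution by stored phenylalanine remain possible, but these observations cannot separate them from inadequate supply. Switching to 13CO2 would not settle that, and would spread label through central metabolism, complicating the flux calculation.

I would conclude only that little label accumulated at mid-stem, and I am fairly confident that blaming access risks abandoning a workable method. Next I would repeat the feeding with two changes: compare 0.3, 1 and 3 mM phenylalanine, and analyze basal as well as middle segments. Strong basal labeling that extends upward with dose would support depletion along the stem, while the existing pool measurements would show whether higher doses disturb the pathway.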